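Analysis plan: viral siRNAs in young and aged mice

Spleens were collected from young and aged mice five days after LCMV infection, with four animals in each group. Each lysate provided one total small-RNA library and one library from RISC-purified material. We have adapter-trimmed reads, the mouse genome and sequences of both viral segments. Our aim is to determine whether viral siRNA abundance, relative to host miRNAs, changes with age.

Tally reads that begin at a viral terminus with a non-templated 5′ G separately from all other viral reads. These abundant RNAs appear largely Dicer-independent and survive RISC purification. They peak at 20 nt, but their longer forms would inflate a simple 21–23-nt count in either library type.

We will align 18–32-nt reads locally to mouse and virus together, count multimappers once, and accept up to three soft-clipped bases, including them in read length. After checking that the reference has complete termini and whether it already contains the G, we will flag these reads at both ends of both segments. Reverse-strand records show the base as a trailing C. Other terminal reads will stay, because likely siRNAs concentrate there.

The primary outcome is 1,000,000 × unflagged 21–23-nt viral reads ÷ host miRNA reads. The inflation has not been quantified, and exclusion may cost some real siRNAs, so we will repeat the age comparison with flagged reads restored. Unless both strands peak near 22 nt, we will report only candidate siRNA-sized reads.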